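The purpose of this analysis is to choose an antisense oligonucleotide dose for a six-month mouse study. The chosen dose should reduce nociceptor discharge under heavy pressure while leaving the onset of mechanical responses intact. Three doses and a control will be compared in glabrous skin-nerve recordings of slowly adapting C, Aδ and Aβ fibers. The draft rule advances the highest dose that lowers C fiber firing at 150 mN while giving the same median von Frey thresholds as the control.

Filament thresholds can take only a few preset values, so groups with different sensitivities can share a median. In mouse single-fiber recordings, identical medians can accompany reduced discharge, and the draft rule could therefore advance a dose that raises threshold. This risk is inferred from the measurement scale and a narrow base of recordings. The rule will be replaced as follows.

The threshold endpoint will be the force at the first spike during a continuous, feedback-controlled ramp from 0 to 100 mN, delivered over 10 seconds through a flat 0.8 mm tip. Discharge will be measured in separate 10-second steps.

Before unblinding, we will set a margin for each fiber class, equal to the smallest threshold change that would compromise the long study. Each dose will be compared with control within class, with confidence intervals that account for fibers sharing an animal. An interval wholly inside the margins will count as preserved threshold. One that crosses a margin will count as unresolved, even if it includes zero.

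We will advance the highest dose that reduces C fiber discharge at 150 mN and has ramp intervals inside the margins for all three classes.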